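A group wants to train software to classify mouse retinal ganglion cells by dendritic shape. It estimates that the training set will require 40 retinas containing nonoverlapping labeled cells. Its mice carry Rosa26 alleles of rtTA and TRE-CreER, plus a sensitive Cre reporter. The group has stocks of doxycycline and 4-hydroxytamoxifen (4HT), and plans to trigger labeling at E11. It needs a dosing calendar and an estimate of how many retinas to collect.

A cell is labeled only if it already contains CreER when 4HT arrives, and its ability to make CreER depends on the earlier history of its Tet promoter. Left idle during development, that promoter can lose inducibility, probably through epigenetic silencing.

As a rough model, write the expected number of labeled cells as M × f × r. Here M is the number of candidate cells, f is the fraction descended from cells that remained inducible, and r is the chance of recombination in such a lineage. The 4HT dose controls r, but it cannot restore f. Starting doxycycline after about E5 leaves f near zero, so the natural choice of dosing just before E11 can give blanks at every 4HT dose. Exposure from conception allows some recombination without 4HT, which weakens control of timing. The useful start lies between these, at E2–E4.

The procedure follows from this.

1. Begin doxycycline at E3 by plug date, without waiting for visible pregnancy. A reasonable, unoptimized pilot is 1 mg/mL in drinking water through E12.
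2. Hold that schedule fixed, and vary one intraperitoneal 4HT dose at E11 between litters.
3. Include doxycycline-only litters for background, and positive controls given doxycycline from conception plus 4HT.
4. Score retinas as blank, sparse (1–50 cells) or denser, and select the regimen giving the most traceable ones.
5. Collect at least N/p retinas across several litters, where N is the number needed and p is the pilot's usable fraction. If p is 0.5, the group needs 40/0.5 = 80. Expect about a third to be blank even with a good regimen.

If all are blank, verify the start date before increasing 4HT. If doxycycline alone labels cells, reduce its concentration or start at E4. Patches may reflect early clones that stayed inducible, so they need not represent single recombination events.

Silencing is inferred, and the window is approximate. With another locus or tissue, compare early and late starts first, and recalibrate for every reporter.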